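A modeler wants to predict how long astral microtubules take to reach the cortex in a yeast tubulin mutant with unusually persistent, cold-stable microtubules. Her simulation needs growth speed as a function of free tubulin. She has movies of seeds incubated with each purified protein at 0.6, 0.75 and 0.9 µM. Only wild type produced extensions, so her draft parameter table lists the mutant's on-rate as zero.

The predicted arrival times depend on that entry, so consider how a rate arises. Subunits join an end in proportion to free concentration C and leave at a roughly constant rate, giving v = kC − b. Loaded concentration approximates C only while little tubulin assembles elsewhere. A mutant that favors assembly may break this condition throughout the wild-type range, so bare seeds cannot establish that k is zero.

Lowering concentration suppresses assembly in solution. It follows that she should first dilute pure mutant stepwise to around 0.1 µM and collect several rates wherever seeds elongate. Since the slope is k anywhere along the line, nonoverlapping ranges still allow comparison. She can scale the model's wild-type on-rate by the mutant slope divided by the wild-type slope, treating the extrapolated intercepts cautiously.

If no range works, she can compare 1:1 blends with wild type at the original totals. Each blend contains at most 0.45 µM wild type, so growth implicates the mutant provided that amount fails alone. This sparsely tested fallback cannot supply her pure-mutant parameter, because effects need not scale linearly with mutant fraction.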